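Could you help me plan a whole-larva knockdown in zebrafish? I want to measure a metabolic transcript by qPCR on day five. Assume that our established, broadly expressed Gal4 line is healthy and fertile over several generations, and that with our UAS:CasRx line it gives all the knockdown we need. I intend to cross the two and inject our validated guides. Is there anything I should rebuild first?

Set up the cross with the lines you have. The time to change activators is when making a new Tol2 driver with Gal4-VPR under the ubiquitin B promoter, which kills essentially all embryos even below routine doses. QF-VPR is the choice there. Your Gal4 fish already live, breed and drive this effector well enough, so a rebuild would spend months with nothing to fix.

Divide each clutch at the one-cell stage. Give one group the targeting guides and another the same amount of a nontargeting guide, and leave a third uninjected to reveal handling losses. Raise them under identical conditions and identify larvae carrying both transgenes by their markers or by genotyping.

On day five, collect equal pools of stage-matched larvae from at least three independent clutches. Extract RNA and run qPCR with stable reference genes and controls lacking reverse transcriptase. Express the normalized target level relative to nontargeting siblings, treating each clutch as a replicate.

Keep your Gal4 line and run the experiment as you intended.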